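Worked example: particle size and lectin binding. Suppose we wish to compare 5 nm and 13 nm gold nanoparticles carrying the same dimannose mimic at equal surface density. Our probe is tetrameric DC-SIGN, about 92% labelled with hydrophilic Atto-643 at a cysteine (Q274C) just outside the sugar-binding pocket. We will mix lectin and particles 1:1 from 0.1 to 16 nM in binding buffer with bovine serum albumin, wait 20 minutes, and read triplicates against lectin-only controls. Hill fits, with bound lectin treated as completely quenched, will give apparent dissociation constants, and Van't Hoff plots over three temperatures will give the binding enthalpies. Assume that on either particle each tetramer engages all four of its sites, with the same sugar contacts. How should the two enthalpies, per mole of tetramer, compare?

The readout is lost fluorescence, which can arise without binding. Gold absorbs excitation and emission light, and lectin-only controls miss this. At 16 nM, the 13 nm particles could have an absorbance of roughly a few tenths per centimetre at the dye's wavelengths, so even sugar-free particles would appear to quench. However, four-site binding should have its transition at low nanomolar concentrations or below, where attenuation is slight. Attenuation is also nearly independent of temperature, so it mainly shifts the Van't Hoff intercept, whereas enthalpy comes from the slope.

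The smaller particles might also quench bound lectin incompletely. A dye beside the binding pocket sits within a few nanometres of the gold, however, where quenching should be strong at both sizes. An efficiency of 90% would flatten the slope by roughly a tenth near half saturation, enough to blur only a small difference.

The labelled mutant could differ from native protein, but the dye is hydrophilic, lies outside the pocket and is common to both measurements, so any modest perturbation should largely cancel.

The two enthalpies should therefore be approximately equal and exothermic, each about four times the single-site value, because each tetramer makes the same four sets of contacts. Curvature may still change the apparent dissociation constant, mainly through the entropic cost of arranging the sugars and linkers. The Van't Hoff lines should be roughly parallel, with any affinity difference appearing as an offset.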